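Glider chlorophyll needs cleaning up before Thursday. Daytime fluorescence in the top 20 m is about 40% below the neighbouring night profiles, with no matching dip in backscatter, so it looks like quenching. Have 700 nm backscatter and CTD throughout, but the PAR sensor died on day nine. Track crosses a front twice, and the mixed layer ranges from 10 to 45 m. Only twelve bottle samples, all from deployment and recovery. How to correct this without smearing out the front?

Use backscatter to rebuild the daytime signal, multiplying each day profile by the night ratio of fluorescence to backscatter. This needs no PAR, and the front stays sharp because each profile keeps its own backscatter structure.

Subtract dark offsets, convert to particulate backscatter and despike with a running median of five to seven points. Define night from solar elevation, leaving out an hour or so around dawn and dusk. Then label profiles by water mass using temperature and salinity, and take the ratio from the nearest night on the same side of the front, never interpolating across it.

Correct from the surface down to where the day ratio rejoins the night one, and only adjust upwards. Avoid a fixed 20 m cutoff or stopping at the mixed layer, since quenching can extend below a shallow one. Within the front, or without a matching night, extend the profile's own ratio upwards from just below the quenched layer. That works if the reference depth is still in the mixed layer, so flag the other cases. GliderTools in Python has a similar correction, which you could run on each water mass separately.

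Calibrate last, fitting one scale factor to the bottles and comparing deployment with recovery for drift. For Thursday, plot surface chlorophyll against local hour before and after correction to show that the midday dip has gone.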